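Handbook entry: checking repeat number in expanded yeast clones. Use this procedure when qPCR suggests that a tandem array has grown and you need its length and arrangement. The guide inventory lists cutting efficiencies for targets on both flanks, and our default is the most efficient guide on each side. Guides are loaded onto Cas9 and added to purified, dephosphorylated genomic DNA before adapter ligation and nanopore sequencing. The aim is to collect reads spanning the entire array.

1. Keep the most efficient guide on each flank. A weaker partner is useful when nicking both sides to expand an array in dividing cells, where two strong nicks can hinder gains. Purified DNA undergoes no replication or repair, so that concern does not apply.
2. Orient both guides for reading into the array and digest thoroughly, because each fresh cut provides an end for adapter ligation.
3. Pipette gently, since shearing destroys full-length molecules.
4. Count repeats only in reads containing both flanks, because partial reads underestimate length.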